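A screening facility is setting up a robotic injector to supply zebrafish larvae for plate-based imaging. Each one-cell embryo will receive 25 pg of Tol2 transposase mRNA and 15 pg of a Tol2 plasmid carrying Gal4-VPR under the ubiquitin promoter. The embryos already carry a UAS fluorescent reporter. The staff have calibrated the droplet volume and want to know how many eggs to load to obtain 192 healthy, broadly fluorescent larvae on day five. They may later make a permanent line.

**1. Can the robot meet the target by injecting enough eggs?**

Almost certainly not with this mix. Expect ubiquitous Gal4-VPR delivered through Tol2 at this dose to kill nearly every embryo by day five, however good the early fluorescence looks. Rare survivors probably express little driver. Switch to QF-VPR with a QUAS reporter, which most embryos tolerate. The two drivers share an activation domain, so the difference implicates Gal4's DNA-binding domain, although the mechanism is unknown. If Gal4 is essential, test much lower doses or an inducible promoter. No safe ubiquitous dose is established.

**2. How should the staff choose the dose and egg count?**

The direct evidence comes from one laboratory, so they should find their own threshold. Inject 1, 3, 7.5 and 15 pg of driver plasmid, each with 25 pg of transposase mRNA, into about 100 embryos per condition across three clutches. Omitting transposase can hide toxicity, probably because expression is then brief and sparse. Include transposase alone and a frameshifted driver with transposase. If both are harmless, excess deaths come from the expressed protein. Score normal, deformed and dead larvae through day five, and choose a tolerated dose that gives adequate brightness.

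Then divide the larvae needed by the fraction of injected embryos that end up healthy and fluorescent. If that fraction were 0.4, they would need 192 / 0.4 = 480 eggs, or about 600 with a margin. A fraction near zero calls for a redesign.

**3. What changes for a permanent line?**

Even QF-VPR is toxic at high doses, and ubiquitous lines can be hard to recover and weak. Prefer a tissue-specific or heat-shock promoter, starting the latter with one-hour shocks at 37°C from day two. Check brightness and the intended effect in survivors and their offspring, because living fish may carry an ineffective driver.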